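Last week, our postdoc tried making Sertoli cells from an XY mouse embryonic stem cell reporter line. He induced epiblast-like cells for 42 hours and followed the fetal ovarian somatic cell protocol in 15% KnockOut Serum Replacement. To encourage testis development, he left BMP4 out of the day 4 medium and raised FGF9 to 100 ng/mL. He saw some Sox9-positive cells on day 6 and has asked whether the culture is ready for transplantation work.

The culture is not ready, chiefly because nothing in it inhibits WNT. This protocol favors ovarian identity regardless of the Y chromosome, and high FGF9 does not substitute for a WNT inhibitor. Omitting BMP4 is understandable given its pro-ovarian action in embryos, but it is an untested change to a medium that can already support functional Sertoli-like cells.

He should start again with the same early induction. On day 4, the medium should contain 20 μM IWR1, with BMP4 restored to 20 ng/mL and FGF9 returned to 2 ng/mL. His 15% serum replacement is workable, although 10% is reportedly better.

Day 6 is also too early, and the Sox9 signal may come from Pax8-positive supporting-like cells. He should wait until about day 8, sort the Nr5a1-high, Sox9-high, PDGFRα-negative fraction, and stain for AMH and PAX8. A parallel culture lacking IWR1 should leave that gate nearly empty.

Function has been demonstrated for only one line, so he should then check whether his own cells support spermatids in cultured neonatal tubules after host Sertoli cell ablation.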